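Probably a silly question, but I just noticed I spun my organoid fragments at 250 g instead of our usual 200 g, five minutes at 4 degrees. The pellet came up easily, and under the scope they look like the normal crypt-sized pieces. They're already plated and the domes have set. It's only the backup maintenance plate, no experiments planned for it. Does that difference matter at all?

No, it doesn't matter. Organoid fragments are routinely spun at 200 to 300 g for five minutes, so you were well within the normal range. A pellet that comes up easily and normal crypt-sized pieces are just what you want to see.

Add medium if you haven't already, then feed and split the plate on your usual schedule.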